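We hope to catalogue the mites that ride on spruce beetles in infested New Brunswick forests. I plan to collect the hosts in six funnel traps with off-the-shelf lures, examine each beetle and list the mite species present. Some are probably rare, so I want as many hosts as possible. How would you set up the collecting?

A quick survey with the Atlantic lure could miss rare mites simply by supplying too few hosts. In infested New Brunswick stands, MCOL, seudenol and spruce terpenes catch several times as many spruce beetles, and far fewer *Thanasimus dubius* predators. The reason for the gain is unsettled, so compare lures before switching in another region. For your sites, leave out frontalin and use racemic MCOL and racemic seudenol, each releasing 2 to 4 mg daily, with terpenes releasing 120 to 130 mg daily, all at 25°C.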